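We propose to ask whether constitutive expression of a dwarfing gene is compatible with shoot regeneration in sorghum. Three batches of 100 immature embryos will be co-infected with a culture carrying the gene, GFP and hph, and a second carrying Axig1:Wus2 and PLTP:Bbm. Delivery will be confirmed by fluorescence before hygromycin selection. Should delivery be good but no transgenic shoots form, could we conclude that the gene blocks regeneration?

Reviewer's comment: The inference assumes that the test cells would otherwise regenerate, although their stimulus comes entirely from other cells. A source validated only for acting on its own cell may be too feeble to act on others. The resulting blank looks just like inhibition by whatever is being tested.

Cells receiving only the dwarfing construct will depend on WUS made under the weak Axig1 promoter elsewhere in the embryo. This configuration can produce no trait-bearing plants even with a harmless reporter, probably because the WUS supply is inadequate. Fluorescence wouldn't separate the explanations, as it establishes only delivery, and all three batches would share the defect. The proposal thus leans towards convicting the gene whether or not it does anything.

Please replace the morphogene vector. With two cultures, Wus2 should be under a strong promoter so that it can stimulate adjacent cells, and I recommend PLTP on both Wus2 and Bbm. Use a 9:1 trait-to-morphogene mixture, and add to every batch an arm with GFP and hph but no dwarfing gene. That control should yield roughly ten independent, morphogene-free events per 100 embryos, depending on genotype. Interpret an absence of dwarfing-gene shoots only if this PLTP:Wus2 control regenerates well.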